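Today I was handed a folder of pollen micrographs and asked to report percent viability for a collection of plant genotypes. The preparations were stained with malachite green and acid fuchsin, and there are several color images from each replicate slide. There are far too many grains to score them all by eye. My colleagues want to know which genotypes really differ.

I can get all grains from the red channel and those with cytoplasm from green. My estimate will be 100 × green / red, with each count summed over the sample's images.

The decision that deserves my time is the minimum area. I am tempted to pick one small value, since aborted grains are small. But some genotypes have fuchsin-positive blobs on their viable grains, probably cytoplasm forced out during staining, and only green picks those up. If I count f blobs per viable grain, I multiply the true answer by (1 + f). That could invent a difference or erase one, and extra images would just repeat it.

I will start by looking for blobs in every genotype's raw pictures. Next I will split the channels, threshold each separately, dilate, fill holes, erode, and separate touching grains by watershed. I will then measure objects that I have labeled by hand as aborted, viable, or blob, drawing from across the collection.

Those measurements give me two floors. Red's goes under the tiniest aborted grains. Green's goes higher, just under the viable grains of whichever genotype has the smallest pollen. That costs me no aborted grains, because red counts them. I will allow a generous maximum area and circularity of 0.40–1.00, and aim for about 1,000 grains per sample from fields holding roughly 30–280.

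I have no measured figure for what the higher floor gains, so I will run green both ways and examine the lost objects, particularly where one genotype falls furthest. On overlays, every green outline should enclose a whole grain that red also found. I will compare with hand scores genotype by genotype, since pooling could bury a bias.

If size cannot separate blobs from viable grains, I will score manually or try requiring a red partner for each green object. My report will say that I did not measure germination.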